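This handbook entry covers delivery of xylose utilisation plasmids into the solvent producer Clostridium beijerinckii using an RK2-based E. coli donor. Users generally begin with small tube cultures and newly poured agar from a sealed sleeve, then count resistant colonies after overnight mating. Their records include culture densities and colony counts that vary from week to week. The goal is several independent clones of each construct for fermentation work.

RK2 transfers best between cells held together on a surface, so lingering liquid can reduce colony counts. These settings come from limited experience with C. ljungdahlii and need checking in this species.

1. Dry rich, nonselective 1.5% agar unsealed and inverted for one to two days at 37 °C, then make it anaerobic. Brief airing probably leaves too little capacity to absorb liquid.
2. Pellet 40 mL each of recipient (OD600 0.2–0.3) and donor (0.2–0.5), because rare transfers are easily missed with small cultures.
3. Wash the donor anaerobically and merge the pellets in roughly 100 µL, since extra liquid undoes the drying.
4. Spread and incubate without oxygen for 12–20 hours at 37 °C. Omit sleeves and bags so that the mixture dries fully.
5. Collect in 2–3 mL and embed in selective 1.5% low-melting agarose at about 37 °C, in case new clones grow poorly on surfaces.
6. Before standardising, compare fresh and dried plates at two volumes, in triplicate, scoring transconjugants per recipient. Keep cell numbers equal so that differences reflect moisture.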